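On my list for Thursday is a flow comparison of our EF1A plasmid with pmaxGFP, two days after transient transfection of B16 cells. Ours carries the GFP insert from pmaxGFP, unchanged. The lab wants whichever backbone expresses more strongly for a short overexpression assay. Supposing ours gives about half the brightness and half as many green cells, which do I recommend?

A hasty ranking would blame the backbone for a reporter effect if the plasmids encoded different GFPs. TurboGFP, for instance, gives dimmer cells and fewer positives than the kit protein in transient B16 transfections. But ours has the kit's own insert, so whatever makes that protein read well applies equally to both samples. A twofold shortfall would be a real difference between the vectors. I'll run Thursday's comparison as planned and, with those readings, recommend the kit backbone.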